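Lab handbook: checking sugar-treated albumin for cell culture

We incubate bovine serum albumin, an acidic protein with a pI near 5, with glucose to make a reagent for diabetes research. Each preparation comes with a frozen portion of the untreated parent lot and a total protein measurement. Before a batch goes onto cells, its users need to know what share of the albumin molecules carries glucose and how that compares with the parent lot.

A hurried assay can make a batch look more glycated than it is. Standard boronate loading buffers, with 250 mM ammonium acetate and sometimes magnesium, can drive sugar-free acidic protein into the bound peak. The settings below originate with one fungal enzyme, so step 4 is required for albumin.

1. Pass treated and parent material through a size exclusion column. Free sugar competes for binding, and other UV absorbers distort the areas.
2. Prepare buffer A as 100 mM ammonium acetate (7.71 g/L), titrated to pH 8.6 with sodium hydroxide. Leave out other salts to limit nonspecific retention. Buffer B is A containing 400 mM sorbitol (72.9 g/L).
3. Operate a 7.5 × 75 mm TSKgel Boronate-5PW at 0.8 mL/min and 40 °C. Pump A for 6 minutes, B for 10, and 100 mM acetic acid for 5 to clear residues. Re-equilibrate in A.
4. Test both materials in replicate across a range of ammonium acetate concentrations. Take parent binding as low as repeatability permits, because this choice can dominate the result. Test any additive, including Tris, against the parent too.
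5. Try a higher sorbitol concentration and confirm that the bound area stays constant. Incomplete elution understates glycation.
6. Measure intact masses in both fractions, since low salt can weaken wanted binding as well. Each glucose adds 162 Da. Revisit higher salt only when considerable glycated albumin passes through. Check for bound unglycated forms, such as a −18 Da variant, because parent subtraction misses anything created by incubation.
7. Record the apparent glycated fraction as bound area / (bound area + flow-through area) at 280 nm, with the blank subtracted. List the parent value next to it, as native albumin already carries some glucose.
8. When adapting this entry to an alkali-sensitive enzyme, add acetic acid to the fractions at once to protect activity. Do not acidify buffer A, because capture needs alkaline conditions.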